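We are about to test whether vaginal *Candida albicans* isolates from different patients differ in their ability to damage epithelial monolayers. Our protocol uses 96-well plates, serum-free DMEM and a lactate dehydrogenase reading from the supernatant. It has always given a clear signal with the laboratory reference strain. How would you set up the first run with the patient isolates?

Use serum-free, phenol red-free RPMI-1640 in place of DMEM, and infect for 24 hours with one yeast per 100 epithelial cells. Damage depends on hyphae, which most vaginal isolates form poorly in serum-free DMEM. Your reference strain is exceptionally filamentous, so its success can conceal conditions that make the others seem harmless. In RPMI, most give measurable damage, typically 10–30% of the reference after background subtraction. The evidence is limited to A431 cells, so first try a few isolates on your line, checking for hyphae and reproducible release above uninfected wells.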